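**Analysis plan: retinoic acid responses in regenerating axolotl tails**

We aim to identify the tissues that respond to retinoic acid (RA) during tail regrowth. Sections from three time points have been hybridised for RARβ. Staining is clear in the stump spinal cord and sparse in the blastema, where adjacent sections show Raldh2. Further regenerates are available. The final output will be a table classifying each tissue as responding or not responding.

Calling the blastema unresponsive would mistake one gene's silence for absent signalling. Spinal cord staining cannot establish sensitivity in the blastema. In the late chick tailbud, RARβ (DR5 response element) misses activity that Crabp2 (DR1/DR2) reveals, although that qualitative evidence may not extend to axolotl. We will therefore probe for both in regenerates treated with vehicle, RAR and RXR antagonists, or an RA synthesis inhibitor, developing the stains together. A tissue will count as responding where inhibition reduces a target's local staining. Tissues without such a target will remain unclassified.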